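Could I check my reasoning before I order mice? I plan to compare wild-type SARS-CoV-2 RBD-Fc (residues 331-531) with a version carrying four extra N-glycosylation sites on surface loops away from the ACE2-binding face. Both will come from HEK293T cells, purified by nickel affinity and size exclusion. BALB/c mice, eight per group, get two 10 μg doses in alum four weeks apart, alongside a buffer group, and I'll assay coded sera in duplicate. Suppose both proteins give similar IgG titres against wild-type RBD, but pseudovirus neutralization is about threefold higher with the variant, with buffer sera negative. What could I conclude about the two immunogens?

My first thought is whether four extra glycans could misfold the RBD or shade its ACE2-binding face. But many potent neutralizing antibodies need that face intact and accessible, so serious damage should lower neutralization, and yours would have risen. The matching titres against wild-type RBD also argue against gross misfolding, so that worry doesn't hold up. Dose, Fc, adjuvant and schedule are shared, and buffer sera are negative. Provided the threefold difference stands clear of the scatter among mice, you could conclude that the variant elicits more neutralizing activity against this pseudovirus for a similar amount of RBD-binding IgG. It is the better immunogen by that measure, consistent with glycans redirecting antibodies toward neutralizing epitopes.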